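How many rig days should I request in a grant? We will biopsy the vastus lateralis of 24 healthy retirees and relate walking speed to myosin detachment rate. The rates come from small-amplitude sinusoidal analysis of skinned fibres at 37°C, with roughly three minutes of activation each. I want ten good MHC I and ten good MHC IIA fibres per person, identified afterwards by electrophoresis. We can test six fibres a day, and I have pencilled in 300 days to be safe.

About 130 testing days should do, plus time for preparation breakages.

It is tempting to budget for most IIA fibres dying at body temperature, but that reputation seems to reflect the protocol. Both types usually last three minutes if you clip onto glutaraldehyde-fixed ends, activate maximally once at 15°C, and restrict oscillations to 0.05% of fibre length. Adopt these together. After the cold activation, relax, restore sarcomere length to 2.65 µm and warm over 1–2 minutes. Your solutions should contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.

Rejecting poor fits and tension losses above 10% should then cost about 5% of either type, or 12% pessimistically. Finding enough MHC I fibres matters more, since they make up only around 35%.

Fibres per person = target/[(1 − exclusion fraction) × scarcer type's share].

That gives 31–33 per person, 744–792 overall, and 124–132 days.

The survival evidence is limited to one laboratory, so update both fractions after your first biopsies. Budget separately if you add slack tests or longer activations.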